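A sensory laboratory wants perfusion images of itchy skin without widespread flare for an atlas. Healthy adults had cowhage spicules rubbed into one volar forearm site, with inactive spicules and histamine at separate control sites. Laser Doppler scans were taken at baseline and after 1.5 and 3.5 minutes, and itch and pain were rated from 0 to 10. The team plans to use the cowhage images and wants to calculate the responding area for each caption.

A perfusion image combines local vasodilation with any axon-reflex response. The reflex spreads widely when mechano-insensitive C-fibres fire, whereas itch can arise from mechanosensitive fibres alone. Cowhage produces a large flare when its extract is injected, probably because the liquid reaches deeper mechano-insensitive endings. Here it was delivered on spicules, so that problem does not arise. The team can use cowhage as planned, with no need for a substitute agent.

The area follows from how the image is sampled. Each pixel represents a patch of skin of area a. If N pixels rise above baseline by more than the baseline noise, the responding area is A = N × a. Since the response changes over time, calculate it at both 1.5 and 3.5 minutes and report the larger value.

Expect a local response of around 1 cm². Use that as a starting boundary and check it against the inactive-spicule and histamine sites, since local redness can slightly exceed it. As usual, review any trial with spreading flare or peak itch below 1, then caption the rest.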